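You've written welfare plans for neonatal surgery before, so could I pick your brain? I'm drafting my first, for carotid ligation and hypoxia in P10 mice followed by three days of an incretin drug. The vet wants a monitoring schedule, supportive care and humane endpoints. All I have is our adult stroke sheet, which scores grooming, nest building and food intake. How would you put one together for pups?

I'd build it around weight, nursing and maternal care, since the adult measures don't apply at P10. Score weight against sham littermates, colour, warmth, breathing, hydration, righting, wound condition and whether the pup is in the nest. Milk spots are unreliable by this age.

Watch continuously through hypoxia and until pups are moving normally, then check at about 30 minutes, two hours and four hours after reunion. Continue twice daily until a day after the last dose, weighing each morning, then daily for the first week.

Provide a recovery surface at 36 to 37°C and agree analgesia with the vet, such as local bupivacaine with or without buprenorphine. Clean off blood, rub pups with home bedding and return them together. Incretins can suppress feeding, so specify warmed subcutaneous saline, about 0.05 to 0.1 mL, for dehydration.

Semaglutide can cause prolonged hypoglycaemia in injured pups, which may worsen injury and mortality. Not every incretin does, so check blood glucose in injured pilot pups on drug and vehicle before dosing and at 30 minutes, two hours and 24 hours. If it falls, give oral glucose at 2 mg/g, recheck and consider a lower drug dose.

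For endpoints, I'd propose immediate euthanasia for gasping, persistent cyanosis, unresponsiveness, prolonged or recurrent seizures after recovery, or serious wounds. Add weight loss reaching 15%, and rejection or inability to right or nurse despite two hours of support. Failure to gain over 24 hours should trigger extra checks, since pups should be growing.

Include expected mortality and the euthanasia method (pups resist CO2), and pilot the sheet on one litter.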